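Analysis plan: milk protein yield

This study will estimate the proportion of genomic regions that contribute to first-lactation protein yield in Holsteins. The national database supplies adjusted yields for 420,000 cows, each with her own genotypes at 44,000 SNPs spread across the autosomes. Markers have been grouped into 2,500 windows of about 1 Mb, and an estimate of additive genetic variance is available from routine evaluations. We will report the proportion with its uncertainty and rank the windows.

Estimate the proportion, P, directly from all the SNPs, using a Bayesian window mixture with a uniform prior on P and one common effect variance.

Direct estimation becomes unreliable when SNPs vastly outnumber records. Nearly every window may then be included, probably because each has enough markers to fit residual noise. In that case P is better estimated on an evenly thinned panel and fixed for the dense run. Here there are more than nine cows per SNP and only about 18 SNPs per window. That imbalance is absent, and thinning would discard useful information.

The analysis will proceed as follows.

1. Retain all 44,000 SNPs in the W = 2,500 windows and calculate their mean heterozygosity, H.
2. In an included window containing m SNPs, give each an inclusion probability of min(1, k/m), with k = 10.
3. Set the prior mean of the common variance to Va/(H × P₀ × W × k), where Va is the additive genetic variance and P₀ is the chain's initial proportion. Keep the variance common, because separate variances would let a window be silenced without being excluded and leave P poorly identified.
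4. Run chains from P₀ = 0.04 and P₀ = 0.4. At every iteration, count the included windows, w, and sample P from Beta(1 + w, 1 + W − w).
5. Discard burn-in, inspect the traces and effective sample sizes, and confirm that both chains reach the same distribution. As a routine calibration, check recovery of a known P from traits simulated on these genotypes.
6. Pool the retained draws and report the posterior mean and 95% credible interval. Rank windows by how often they were included in those same draws.

This single fit supplies both the proportion and the ranking, with uncertainty in P carried through to each window's inclusion probability.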